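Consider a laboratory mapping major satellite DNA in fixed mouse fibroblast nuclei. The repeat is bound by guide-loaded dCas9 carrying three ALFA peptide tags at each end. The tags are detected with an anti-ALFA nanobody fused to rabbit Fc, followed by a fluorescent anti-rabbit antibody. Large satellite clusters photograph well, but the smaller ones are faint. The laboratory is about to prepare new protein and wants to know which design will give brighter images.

Such images arise from antibodies gathering on each bound protein's tags. Between three and twelve tags, brightness rises almost in proportion to their total. The laboratory should therefore put six at each terminus and expect roughly double its present signal. Adding short linkers, the obvious way to give antibodies room, brings no measurable gain. Twelve per terminus overshoots, giving weaker labelling and more background. This guidance rests on limited evidence from a plant repeat, so compare old and new proteins on mouse nuclei at equal concentration, subtracting nuclear background.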